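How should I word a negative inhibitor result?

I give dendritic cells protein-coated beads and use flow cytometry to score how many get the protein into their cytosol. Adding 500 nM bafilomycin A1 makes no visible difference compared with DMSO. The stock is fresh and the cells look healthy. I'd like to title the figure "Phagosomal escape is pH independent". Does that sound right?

Best answer: For now, write "Strong acidification appears unnecessary for escape". Your dose can let phagosomes acidify slightly, and that may be all your cargo needs. Labs disagree on this and the evidence is limited, so test it yourself.

Most importantly, measure what the drug leaves behind. Put pHrodo on matching beads, sample across the chase, exclude external beads by antibody staining on ice, and run the cells immediately, live and cold. Calculate (drug − start)/(DMSO − start). Anything reliably above zero indicates remaining acidification, although actual pH requires calibration with ionophores in known buffers.

Next, repeat the escape assay with ammonium chloride as a third arm. Use the lowest concentration that keeps pHrodo flat, leave it in throughout, and confirm that your reporter still works. Titrate cargo at constant total protein in single-bead cells to see what loss you could detect.

If escape survives both drugs with verified neutralisation, your title holds within that sensitivity. If only the base blocks it, mild acidity may matter, though swelling or altered trafficking could also be responsible.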